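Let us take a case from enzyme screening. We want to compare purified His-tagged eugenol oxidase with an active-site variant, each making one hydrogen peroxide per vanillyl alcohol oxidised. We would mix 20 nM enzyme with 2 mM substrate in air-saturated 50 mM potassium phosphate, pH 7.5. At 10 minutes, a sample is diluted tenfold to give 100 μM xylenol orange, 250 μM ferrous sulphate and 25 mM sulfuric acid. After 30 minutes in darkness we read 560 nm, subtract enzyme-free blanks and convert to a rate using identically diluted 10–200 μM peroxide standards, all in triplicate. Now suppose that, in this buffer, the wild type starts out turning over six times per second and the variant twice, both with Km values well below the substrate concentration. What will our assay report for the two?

Ferrous oxidation with xylenol orange works on aqueous peroxide provided that the sample is acidified, the iron remains available and other solutes do not greatly change the colour yield. Here, sustained turnover would give 72 μM peroxide for wild type and 24 μM for the variant, both within the standards. The tenfold dilution into acid should stop the enzyme, and phosphate effects are shared by standards prepared in the same buffer.

Vanillyl alcohol is carried over at about 200 μM and could alter the radical chemistry or reduce some ferric iron, which blanks would not fully correct. However, this monophenol is a weak reductant and chelator in acid, and vanillin does not absorb at 560 nm. Any effect is likely modest and similar for both enzymes. Adding substrate to the standards would account for it.

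The endpoint also assumes steady turnover. Wild type consumes under 4% of the substrate and about 30% of the roughly 250 μM dissolved oxygen. Oxygen decline or product inhibition could lower its average rate somewhat, but hardly erase a threefold difference.

The assay should report about 70 and 24 μM peroxide, corresponding to roughly six and two turnovers per second, with wild type perhaps slightly underestimated.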